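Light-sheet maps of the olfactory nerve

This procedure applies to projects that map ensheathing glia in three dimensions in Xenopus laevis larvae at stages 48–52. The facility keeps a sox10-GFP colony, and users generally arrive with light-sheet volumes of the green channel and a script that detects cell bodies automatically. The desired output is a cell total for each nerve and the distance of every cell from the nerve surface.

1. Base the map on vimentin staining. The reporter yields only a few round, unidentified cells, mostly superficial, even with anti-GFP. Changing microscopes cannot recover unlabeled cells.
2. Electroporate the nose with fluorescent dextran about three days before fixing, so that wrapping can be judged against visible axons.
3. Fix for one hour, slice horizontally at 300 µm, and apply vimentin antibody (1:250) for two nights at 4°C. Slicing and long incubation help it reach deep cells.
4. Counterstain nuclei and run detection on those belonging to vimentin-positive cells, because touching processes are hard to count.
5. Inspect anterior, middle and posterior cross-sections for processes encircling axons. Vimentin may also stain fibroblasts, so an outer sleeve alone is insufficient. Exclude the bulb, where radial glia stain.
6. Check the output by eye. It should show on the order of 300 fusiform putative ensheathing cells, distributed at every depth.
7. Compare GFP and vimentin in pilot volumes before batch processing. Experience elsewhere is mixed, and your animals may differ.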